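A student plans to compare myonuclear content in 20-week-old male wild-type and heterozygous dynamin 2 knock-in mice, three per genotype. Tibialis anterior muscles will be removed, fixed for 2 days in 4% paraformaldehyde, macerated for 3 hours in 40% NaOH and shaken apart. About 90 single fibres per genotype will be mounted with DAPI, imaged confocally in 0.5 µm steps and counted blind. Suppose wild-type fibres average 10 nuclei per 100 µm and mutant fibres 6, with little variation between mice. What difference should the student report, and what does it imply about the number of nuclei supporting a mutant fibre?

Let's start with the arithmetic. Going from 10 to 6 nuclei per 100 µm is a loss of 4, or 40%. Optical steps of 0.5 µm are much finer than a nucleus, so we should be able to count through the whole fibre depth, including any central nuclei.

Our denominator is length, so we should ask whether the muscles were fixed at different degrees of shortening. To turn 10 into 6 with no real difference, mutant fibres would have to be stretched about 1.67 times as much as wild-type fibres. If wild-type sarcomeres were fixed at roughly 2.2 µm, mutant ones would need to be near 3.7 µm. Excised muscles tend to shorten, and with identical handling we might expect differences of roughly 10%, hardly a consistent 67% between genotypes. Measuring striation spacing would let us refine the figure, but it should not remove the effect.

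Next we should ask what a count per length tells us about a whole fibre. Total nuclei equal that count multiplied by fibre length, and mutant fibres would again need to be 67% longer to compensate. That is implausible in the same muscle of age-matched mice. Width is a different matter, because a diameter only about 23% smaller gives 40% less cross-sectional area. Dynamin 2 mutant fibres could well be thinner, so we cannot assume each nucleus serves more cytoplasm.

The student should therefore report 40% fewer nuclei per unit fibre length in the mutants, 6 versus 10 per 100 µm, with three mice per genotype. This implies that a mutant fibre is supported by fewer nuclei, about 60% of the wild-type number if fibre lengths are similar. Whether that is too few for its size is a separate question, which we can answer by measuring volume per nucleus in the same confocal stacks.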